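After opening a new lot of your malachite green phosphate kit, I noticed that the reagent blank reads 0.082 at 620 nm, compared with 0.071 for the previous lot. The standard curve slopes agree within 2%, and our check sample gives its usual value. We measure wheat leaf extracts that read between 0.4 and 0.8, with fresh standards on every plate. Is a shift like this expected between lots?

Yes, a small blank shift like this is normal between lots of malachite green reagent, and you can carry on using the new kit. The reagent has some absorbance of its own at 620 nm, which varies slightly with the dye batch, reagent age and trace phosphate. A difference of 0.011 is unremarkable.

Your own checks are the best evidence that the lots perform alike. Slopes within 2% show that sensitivity is essentially unchanged, and the check sample confirms that you get the same answer. Because you run fresh standards on every plate, the extra background appears in both standards and samples and cancels in the calculation. Your extracts, at 0.4 to 0.8, are also well above the blank, so there is no need to repeat measurements or apply a correction between lots.

Just use each plate's own blank and curve, and keep to one reagent lot within a plate. Duplicate or triplicate blanks are enough. As usual, prepare the standards in the same extraction solution as the diluted samples and keep the development time consistent, since the acidic reagent slowly releases phosphate from labile organic compounds in leaf extracts.

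The blank would only deserve attention if it kept climbing from run to run, its replicates became erratic, or the check sample moved outside its usual range. The usual cause then is phosphate from water or detergent residue, which you can identify by comparing your normal blank with one made using fresh ultrapure water and new plasticware.

For now, note the lot number, changeover date and new blank value in your records, and treat about 0.08 as the baseline for this lot.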